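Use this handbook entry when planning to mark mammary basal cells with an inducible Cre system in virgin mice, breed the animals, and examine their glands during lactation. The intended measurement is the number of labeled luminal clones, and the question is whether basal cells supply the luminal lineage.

1. Breed several never-induced females of the same genotype. K14-rtTA/TetO-Cre yields small luminal clones at lactation without doxycycline, despite basal-only labeling in induced virgins. Other drivers need their own check.
2. Match parity and stage, so that the background applies to your traced mice.
3. Compare luminal clones per amount of epithelium, with mice as replicates. Similar rates favor leak.
4. Check the pulse for luminal labeling, which also produces luminal clones.
5. Assign basal origin only when the pulse was clean, counts clearly exceed background, and independent tracing agrees.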